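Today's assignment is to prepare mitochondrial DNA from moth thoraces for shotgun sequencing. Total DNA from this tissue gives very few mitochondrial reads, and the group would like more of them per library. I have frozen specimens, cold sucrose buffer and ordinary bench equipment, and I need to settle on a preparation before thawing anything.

I should spin the homogenate at 1,000, about 6,000, and finally 13,000 × g, carrying the supernatant forward and sequencing only the last pellet. Much nuclear DNA escapes the first spin, so the middle pellet, conventionally called mitochondrial, probably offers nothing over whole tissue. Its job is to take nuclear material away. Since these settings have little support across species, I will try middle forces from 2,000 to 8,000 × g and keep whichever gives the highest final mitochondrial-to-nuclear ratio by qPCR with sufficient DNA.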